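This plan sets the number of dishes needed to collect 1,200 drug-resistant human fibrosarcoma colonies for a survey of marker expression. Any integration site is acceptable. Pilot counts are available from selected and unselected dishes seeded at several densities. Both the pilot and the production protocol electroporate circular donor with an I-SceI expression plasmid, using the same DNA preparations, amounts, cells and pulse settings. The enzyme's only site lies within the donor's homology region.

Scale directly from the pilot frequency, with no adjustment for donor form. An adjustment would be needed if a frequency obtained with circular donor were used to plan a run with donor digested before delivery, since pre-cutting can reduce the yield in such cells to about a third. Here the donor enters as a circle on both occasions, with the same nuclease and total DNA. The pilot therefore measures the process that production will use.

1. Calculate plating efficiency as colonies on the unselected dishes divided by cells seeded on them, normally about 500 per dish.
2. Calculate integration frequency as resistant colonies divided by the product of cells plated under selection and plating efficiency.
3. Compare frequencies across densities. Choose a density at which colonies remain separate and their number is still proportional to the cells seeded.
4. Multiply that seeding number by plating efficiency to obtain viable cells per dish.
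5. Divide 1,200 by the product of integration frequency and viable cells per dish, and round up. For illustration, a frequency of 0.001 with 100,000 viable cells per dish would require 12 dishes.
6. Add the laboratory's ordinary reserve for contamination, picking losses and variation between electroporations.
7. During production, repeat the unselected plating and include cells pulsed without DNA to confirm that selection kills them. Report the achieved frequency alongside the forecast.

The calculation needs no term for targeting or edit retention, because every stable resistant colony qualifies for the survey. Tripling the cells would only consume extra medium and handling time. A fresh pilot will be required if the cell line, delivery method or form of the donor changes.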